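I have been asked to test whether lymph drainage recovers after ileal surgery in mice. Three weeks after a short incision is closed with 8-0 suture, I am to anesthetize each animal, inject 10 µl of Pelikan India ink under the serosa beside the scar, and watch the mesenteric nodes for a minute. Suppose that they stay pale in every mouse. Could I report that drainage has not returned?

My evidence for lost function would be that something fails to move. That only counts if it moves when the system is healthy. Otherwise the assay gives the same answer for damaged and intact tissue, and it is especially persuasive when damage is what everyone expects.

So what would this ink do in an untouched ileum? It would sit in its pocket with no visible drainage. Pale nodes are what I should expect even after complete recovery, and I would be blaming the operation for a property of the ink.

I can't just pick another black bottle, since graphite also stays put. Nor would 2% Evans blue or Chicago blue help. They drain, but spread along the gut, and might reach healthy vessels away from the scar, giving me a false recovery.

What I need is Chinese calligraphy ink, which remains local yet marks the draining node within seconds. Aggregation or binder may account for the difference, though that is untested. I'll order AMI and try it as supplied in unoperated ileum, injecting 10 µl through a horizontal 29G needle, bevel up, with the video running. I want a compact pocket, then a dark lymphatic and node within a minute. Once the bottle passes, I'll use it beside the scars and at matching sites in unoperated controls.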